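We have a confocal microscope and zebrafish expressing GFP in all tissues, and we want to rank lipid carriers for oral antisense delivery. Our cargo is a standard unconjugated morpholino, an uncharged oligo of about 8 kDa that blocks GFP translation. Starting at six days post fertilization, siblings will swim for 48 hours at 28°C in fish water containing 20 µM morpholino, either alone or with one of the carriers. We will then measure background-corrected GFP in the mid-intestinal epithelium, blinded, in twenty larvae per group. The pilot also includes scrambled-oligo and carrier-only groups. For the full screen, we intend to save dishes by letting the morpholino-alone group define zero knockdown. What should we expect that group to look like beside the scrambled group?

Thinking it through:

Uncharged morpholinos cross membranes poorly, which makes it tempting to assume that bathing larvae in one does nothing. By six days, however, the mouth and gut are open and the larvae swallow water, so the epithelium we are measuring is directly exposed. The posterior mid-intestine also contains lysosome-rich enterocytes, which are specialized for taking up macromolecules from the lumen without any carrier.

Would that uptake matter? Most of the cargo goes to lysosomes, where an ordinary oligo would be destroyed, but the morpholino backbone resists nucleases and can accumulate for the whole 48 hours. We supply 20 µM, and roughly micromolar cytosolic levels can block translation. If the cells concentrate the oligo, only a small fraction needs to leak from their vesicles to reach that range. The leak rate is the main unknown, but we cannot assume it is zero.

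Existing GFP could hide a real effect, since it has a half-life of roughly a day. Even an immediate, complete block would leave about a quarter of the signal after two days, and a half block would leave about five eighths. That softens knockdown, but twenty larvae per group should still reveal a moderate drop. Conversely, toxicity or altered gut autofluorescence could imitate knockdown, but scrambled oligo at the same concentration should largely share those effects, so they would be unlikely to explain a difference between the two.

We should expect the morpholino-alone group to be dimmer than the scrambled group, probably partially and most clearly in the highly endocytic segment. I think this is more likely than not, though its size is uncertain. Calling that group zero risks subtracting real knockdown and making a carrier that delivers as well as free oligo look inactive. We should keep scrambled oligo as the zero in the full screen and treat morpholino alone as the benchmark that carriers must beat.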